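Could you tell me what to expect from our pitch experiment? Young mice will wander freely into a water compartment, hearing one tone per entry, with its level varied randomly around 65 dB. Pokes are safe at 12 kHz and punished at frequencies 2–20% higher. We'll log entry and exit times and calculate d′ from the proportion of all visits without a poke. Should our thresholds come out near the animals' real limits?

People usually ask about loudness cues, but your varying level takes care of those. I'd look instead at your denominator, which treats all visits as alike. When only some observations carry an effect, including the others waters it down. Human sequence learning is probably underestimated this way: changing a practised sequence slows people at first, but block averages include later responses made after they have begun adapting.

Your effect lies in visits made for water. Many very short visits are probably made for other reasons, yet each safe one without a poke becomes a false alarm. Expect d′ to be too low and thresholds too high, although the size of the error is uncertain.

Plot how long safe visits last, with and without pokes, preferably before punishment starts. Pick a cutoff enclosing the early pokeless spike before you see any d′ values. Use your own data, because its position varies between setups. Apply that cutoff to both tones, keeping longer pokeless visits. Then present both analyses, since the filter also removes some real avoidance.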